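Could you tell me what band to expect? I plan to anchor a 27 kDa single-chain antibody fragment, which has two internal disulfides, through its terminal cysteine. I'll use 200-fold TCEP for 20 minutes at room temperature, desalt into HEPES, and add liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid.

Your preparation step is forceful, with no milder comparison. Past some point, more treatment often leaves less of what you want. Lysing dried blood overnight in hot guanidine, for instance, recovers more human DNA yet can lose malaria parasite DNA, for unknown reasons.

Here, total coupling could look excellent while the singly anchored 30 kDa product dwindles. A nanobody's buried disulfide can apparently open within 15 minutes under these conditions, giving a band near 25 kDa that fits three lipids. For your fragment this is only a suspicion, but watch for bands at 33–42 kDa.

Alongside your plan, try 5 minutes of TCEP, or 15 on ice, followed by immediate desalting and 4 mol% each of maleimide- and methoxy-PEG-lipid. Run both before dialysis. If extra anchoring is occurring, the heavy bands should give way to the 30 kDa one.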